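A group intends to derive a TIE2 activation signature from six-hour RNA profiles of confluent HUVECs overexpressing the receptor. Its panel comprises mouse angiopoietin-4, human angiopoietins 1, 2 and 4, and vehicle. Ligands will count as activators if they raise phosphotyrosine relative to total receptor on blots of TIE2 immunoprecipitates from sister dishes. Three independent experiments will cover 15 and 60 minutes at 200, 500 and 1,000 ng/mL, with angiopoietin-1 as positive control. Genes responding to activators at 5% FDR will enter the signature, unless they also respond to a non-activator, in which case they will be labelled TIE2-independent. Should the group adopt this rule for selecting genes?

The rule needs the panel to contain a ligand that leaves TIE2 inactive while sharing the others' remaining effects. Human angiopoietins 1 and 4 are agonists, so the candidates are presumably angiopoietin-2 and mouse angiopoietin-4. Neither is a dependable negative. Angiopoietin-2 is a context-dependent partial agonist, and abundant receptor with doses up to 1,000 ng/mL favours its activity. Mouse angiopoietin-4 can also activate TIE2, and any weakness on the human receptor may be offset by overexpression.

All four could therefore count as activators. The exclusion would then remove nothing, and every responding gene would enter the signature without its dependence on TIE2 having been tested. Vehicle cannot fill the gap, since it is the baseline against which responses are defined. This matters because angiopoietins can also signal through integrins.

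Would the rule work if one ligand did score negative? Three doses, two times, normalisation to total receptor and a positive control make the blots a reasonable assay, so I am not worried about missing strong activation. But phosphorylation too weak to detect could still be amplified into transcription by six hours, causing true targets to be discarded. An antagonist could also alter true targets by suppressing the basal activity of overexpressed receptor. Conversely, a gene missing 5% FDR with a non-activator has not been shown to be unresponsive, and that ligand need not engage the same alternative receptors. More blotting would not resolve these ambiguities, whereas removing TIE2 tests dependence directly.

The group should not adopt the rule. I would keep the panel and add matched six-hour profiles, including vehicle, from cells with TIE2 knocked down, targeting both endogenous and introduced receptor, alongside a non-targeting control. Genes should enter the signature when they respond to activators and that response is significantly reduced by knockdown, tested as a ligand-by-knockdown interaction at 5% FDR. Responses that clearly persist at similar size can be called probably TIE2-independent, and the uncertain ones should stay unassigned.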